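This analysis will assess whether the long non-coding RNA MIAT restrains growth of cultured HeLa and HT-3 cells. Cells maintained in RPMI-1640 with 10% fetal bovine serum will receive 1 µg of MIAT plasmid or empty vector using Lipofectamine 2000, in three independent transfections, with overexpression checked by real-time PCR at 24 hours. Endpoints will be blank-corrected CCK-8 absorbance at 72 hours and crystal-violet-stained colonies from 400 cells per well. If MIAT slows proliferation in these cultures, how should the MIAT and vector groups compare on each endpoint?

If I imagine this giving a wrong answer despite convincing PCR, my first suspect is the transfection. The MIAT plasmid will be larger than the empty vector, and unequal toxicity could mimic growth restraint without PCR revealing it. However, both groups receive the same DNA mass and reagent, which matches the main sources of toxicity. The remaining difference would have to kill a substantial share of cells, which seems unlikely and should be visible at 24 hours.

Next I wonder whether expression fades before colonies form. A transient plasmid is diluted over several divisions, while colonies need roughly ten to fourteen days. That could narrow the gap, especially if many cells escape transfection, but an early delay still leaves smaller colonies, with some below the counting threshold. It would weaken the effect without reversing it, and the 72-hour reading falls within the usual expression window.

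I also consider whether growth on plastic in serum might misrepresent a tumour. It might, but the question concerns these cultures, so that only limits later claims about animals.

If MIAT slows proliferation, I therefore expect the MIAT groups in both HeLa and HT-3 to show lower blank-corrected CCK-8 absorbance at 72 hours, because fewer viable cells are reducing the dye. They should also form fewer countable, generally smaller colonies from the 400 cells seeded than the vector groups. The size of the differences may vary between lines, and the colony difference may be the more modest.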